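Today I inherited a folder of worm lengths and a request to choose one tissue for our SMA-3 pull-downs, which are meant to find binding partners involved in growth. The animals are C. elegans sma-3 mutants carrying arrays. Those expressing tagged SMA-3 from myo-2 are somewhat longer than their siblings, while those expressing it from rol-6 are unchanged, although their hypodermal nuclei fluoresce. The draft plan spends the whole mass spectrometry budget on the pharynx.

Before signing off, I have to ask whether we have really excluded the hypodermis. We haven't. Glowing nuclei tell me where the protein is, but a collagen promoter such as rol-6 or dpy-7 can reach the right cells and still fail to restore length with a Smad. Perhaps expression tied to molting leaves gaps, though that is only a guess.

Two additions matter most. I need the same cassette under elt-3, the better first choice for this tissue. I also need pharyngeal expression with and without our existing rol-6 plasmid, because an apparently inert construct can add a lot there, sometimes approaching native rescue. Co-injection will do, and it is a better bet than raising the rol-6 dose. Since myo-2 covers only muscle, I'll include marg-1 for the marginal cells.

First I'll check our allele and move to a null if possible, so that no mutant protein competes. Then I'll inspect the cassette, retaining small introns and dropping large ones that could hide enhancers. Running it under the native promoter, tagged and untagged, will test the tag and give me a benchmark.

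Next come several independent lines for each driver and mixture, picked as fluorescent larvae so that adult size can't sway me. I'll do timed egg lays at 20°C and image at 96 hours, then at roughly 120 once everyone is laying. Faster maturation flatters rescued animals on the first day. Each line's percentage gain is 100 × (carrier mean / non-carrier sibling mean − 1), judged against the benchmark.

The pharyngeal effect needs checking too. Long reporter exposures should show no hypodermal signal, and those promoters driving dpy-7 should leave a dpy-7 mutant dumpy.

Published experience is mixed, so I'll let these lines settle the matter locally. If elt-3 rescues or rol-6 adds length, the hypodermis belongs in the budget. That would show it can contribute, without proving it is normally required.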